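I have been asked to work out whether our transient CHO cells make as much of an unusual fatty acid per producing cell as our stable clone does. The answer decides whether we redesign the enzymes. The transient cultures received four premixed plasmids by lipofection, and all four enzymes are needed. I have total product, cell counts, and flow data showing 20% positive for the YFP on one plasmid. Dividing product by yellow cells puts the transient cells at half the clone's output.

Before blaming the enzymes, I need to check my denominator. Yellow only vouches for one plasmid. Even with thousands of copies taken up, perhaps just a third of expressing cells show all four.

I can estimate the complete fraction as 20% × c / [c + q(1−c)], where c is the all-positive share of expressing cells and q is the share of partial expressers that are yellow. If the plasmids behave alike, q lies between 1/4 and 3/4. With c at one third, I get about 8–13%. Output per complete cell would then be roughly 1.5 to 2.5 times my first figure, which could erase the entire gap.

That borrowed c has thin support and may not hold in CHO, so I will ask to postpone the redesign. Adding DNA would probably just harm the cells. Instead I will put a different reporter on each plasmid, compensate with single transfections, and set thresholds with controls omitting one plasmid each. Then I will sort live singlets positive for all four and compare their output directly with the clone's.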